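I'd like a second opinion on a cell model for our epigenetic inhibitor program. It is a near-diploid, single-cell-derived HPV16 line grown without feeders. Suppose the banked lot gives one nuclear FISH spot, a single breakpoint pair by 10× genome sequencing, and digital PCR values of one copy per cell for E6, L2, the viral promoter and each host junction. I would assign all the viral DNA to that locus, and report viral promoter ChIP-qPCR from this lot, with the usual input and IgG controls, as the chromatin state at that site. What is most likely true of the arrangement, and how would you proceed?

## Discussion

ChIP-qPCR averages over every template carrying the amplicon, so I need to know whether any viral promoter copies lie outside the mapped site or in different states within it. One FISH spot could hide a tandem array, and a single breakpoint pair at 10× coverage would not exclude one. Episomes could also escape FISH.

The digital PCR addresses both possibilities. An array or an appreciable episomal population should push viral targets above the host junctions, while amplification of virus together with flanking DNA should raise the junction counts too. Instead, E6, L2, the promoter and both junctions all sit at one copy. The promoter measurement matters most, because it directly counts the sequence being assayed and leaves little room for a second promoter fragment that sequencing missed.

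Could an average of one conceal a mixed population? That would require losses in some cells to balance gains in others across all five targets, which is implausible in a clonal line with one FISH spot. Near-diploidy makes a large normalization error unlikely, and there is no feeder DNA to complicate the measurements. Rare variant cells remain possible, but should contribute little to bulk ChIP. Drift is also a small concern, since the characterized lot is the one being assayed.

Most likely, and I am quite confident of this, the line carries a single integrated HPV16 copy, possibly truncated at its breakpoints, with one promoter and no meaningful episomal pool. I would assign the viral DNA to that locus and proceed with the planned input and IgG controls, reporting the result as the population-average chromatin state of that promoter in this lot.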